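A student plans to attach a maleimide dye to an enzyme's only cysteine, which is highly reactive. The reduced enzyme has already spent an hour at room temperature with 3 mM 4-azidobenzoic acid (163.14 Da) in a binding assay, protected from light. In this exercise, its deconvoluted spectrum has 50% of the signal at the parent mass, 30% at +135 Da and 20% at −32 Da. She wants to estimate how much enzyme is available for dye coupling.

**What are the shifted peaks?**

Millimolar aryl azide can modify a reactive thiol without copper or alkyne. The sulfenamide adds 163.14 − 28.01 = 135.13 Da, while −32 Da fits sulfur loss, possibly through adduct fragmentation.

**How much enzyme can accept dye?**

Roughly half can, assuming similar ionization. Treating the azide as inert suggests 100%, and subtracting only the adduct suggests 70%, but neither product has a free thiol.

**How should she confirm this?**

Precedent is slim, so she should check that both peaks are absent from vehicle-only and thiol-blocked samples.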